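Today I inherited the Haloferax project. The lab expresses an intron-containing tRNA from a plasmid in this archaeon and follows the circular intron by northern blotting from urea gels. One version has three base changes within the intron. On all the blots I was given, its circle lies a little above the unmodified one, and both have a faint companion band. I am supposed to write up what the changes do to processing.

What do these blots establish? With unchanged cuts, both circles would have the same length. They still need not comigrate, because a closed RNA can hold structure in urea and three substitutions could alter that structure. The companion bands need not represent second splice sites either.

I need the junctions before I interpret anything. I will write out each expected circle, reverse transcribe both RNAs, and amplify with primers pointing away from each other. Products spaced by one circle length would support circularity. Then I will sequence several clones per strain, plus material from each gel band, and align them to the matching precursor, looking for retained exon bases or missing intron bases.

The evidence for shifts with unchanged junctions is narrow and comes from a fly reporter. Archaeal endonucleases also recognize the bulge-helix-bulge motif itself, so I cannot assume the outcome here.

For now my draft will say, "The variant circle migrates more slowly, for an undetermined reason." If the junctions agree, I will add that no splice-site change was detected and suggest folding or base modification.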